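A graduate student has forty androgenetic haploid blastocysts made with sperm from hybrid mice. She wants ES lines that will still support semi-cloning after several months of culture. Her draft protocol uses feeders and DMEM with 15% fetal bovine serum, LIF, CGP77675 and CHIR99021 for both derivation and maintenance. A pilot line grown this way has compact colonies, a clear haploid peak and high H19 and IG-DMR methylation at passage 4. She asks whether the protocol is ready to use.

Question 1. Does the pilot justify adopting the draft?

Answer. No, because passage 4 is too early to reveal its weakness. The inhibitor pair, known as a2i, avoids MEK inhibition, but cells that remain in serum still lose methylation at both differentially methylated regions (DMRs), and birth rates eventually fall. Serum cannot be dropped at plating, because the outgrowths then fail to passage. Dropping the inhibitors instead yields fewer lines. She should hold a2i and LIF constant and restrict serum to the beginning.

Question 2. How should the revised protocol read?

Answer. First, add 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin to both media, and provide fibroblast feeders at every stage. Second, plate zona-free blastocysts in DMEM with 15% fetal bovine serum and standard amounts of nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. Third, after one or two passages, change permanently to serum-free DMEM/F12 and Neurobasal, mixed 1:1, with N2, B27 and 2 mM GlutaMAX. This is the decisive revision. Finally, maintain the lines in that medium and sort regularly for haploid cells.

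Question 3. How will she know that the lines remain usable?

Answer. She should bisulfite-sequence both DMRs at early and late passages, and again in every edited or single-cell clone, keeping those highly methylated at both. Global methylation can recover while imprints remain absent, so it is no substitute, and depleted lines should be replaced. A high passage number alone does not disqualify a line. After embryo transfer, caesarean delivery will reveal growth-retarded pups that natural births would hide.

These checks matter because the evidence comes from a few mouse lines followed to about passage 60, and serum's role has not been separated from the other medium changes. The paternal Rasgrf1 imprint can still be lost and needs its own assay if her work depends on it.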